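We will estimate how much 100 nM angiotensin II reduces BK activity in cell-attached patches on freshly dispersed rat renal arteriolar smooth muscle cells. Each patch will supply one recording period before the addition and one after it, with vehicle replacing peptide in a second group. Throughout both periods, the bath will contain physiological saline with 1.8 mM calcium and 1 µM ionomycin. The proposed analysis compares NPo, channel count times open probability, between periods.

Ionomycin is in the calcium-containing bath for both periods, so the first period is already a high-calcium plateau. A before-and-after comparison misses inhibition in these cells when angiotensin II is applied alone, because calcium rises and BK activity shows no detectable change. With the ionophore holding calcium up, activity starts about ten times higher and the peptide suppresses most of it. The proposed comparison is therefore the right one.

For each patch, we will calculate fractional inhibition as 1 − NPo(after)/NPo(before). The denominator is activity in ionomycin alone, and the numerator is activity in ionomycin with peptide. We will make the same calculation over matching periods in the vehicle group, and compare the groups to distinguish the peptide's action from any loss of activity as a recording ages.

The estimate will be described as inhibition at high calcium, since that is the condition under which it is measured. We will proceed with the paired analysis as proposed.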